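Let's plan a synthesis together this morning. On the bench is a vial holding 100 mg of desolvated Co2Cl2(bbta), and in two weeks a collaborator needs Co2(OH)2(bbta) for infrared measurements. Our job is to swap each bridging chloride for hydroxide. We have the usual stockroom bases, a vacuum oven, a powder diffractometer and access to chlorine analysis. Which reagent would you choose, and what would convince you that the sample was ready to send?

Most of you will say KOH, and it does give you the framework. But it can also leave significant Co(OH)2 in the same powder. You would see the chloride disappear and the framework reflections survive, and neither would warn you. We know this only from a modest amount of powder diffraction, and outcomes vary from one lab to another, so we will look at our own material.

The choice that matters most is the base, and we will use a large excess of aqueous ammonia, which largely avoids the impurity. Put the solid in 100 mL of 1 M ammonia and leave it for 24 hours at room temperature. Filter it, and do that twice more with fresh solution. Filter again and give it three days in room-temperature water, changing the water every 24 hours, until pH paper no longer reads basic. Collect the yellow-orange powder, rinse it with methanol, and heat it under vacuum at 160 °C for 12 hours. Then it goes under nitrogen. Allow about a week altogether.

Why does this help? One possibility is that concentrated hydroxide strips cobalt from the linker, whereas our solution holds only about 4 mM hydroxide. Another is that KOH precipitates stray cobalt, which ammonia carries off as soluble ammine complexes. Ammonia works either way, but under the second explanation a different weak base might fail, so don't substitute one.

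To learn how the two routes compare in your hands, divide a little well-washed precursor between them and use identical workups. Collect the patterns with cobalt fluorescence suppressed, and remember that our diffractometer may miss small amounts that a synchrotron would reveal.

For today's vial, start the ammonia soak. Next week, expect a crystalline powder with less than 0.01% chlorine and little or no Co(OH)2. Once the chlorine result is in and the pattern shows only framework, ship it under nitrogen.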